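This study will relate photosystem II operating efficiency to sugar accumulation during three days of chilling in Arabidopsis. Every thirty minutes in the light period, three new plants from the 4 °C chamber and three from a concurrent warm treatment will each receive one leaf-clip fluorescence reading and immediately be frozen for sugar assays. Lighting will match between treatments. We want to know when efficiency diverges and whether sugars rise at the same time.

**Rationale.** The half-hourly series will be analysed as an ordinary comparison of treatments. Sampling frequency becomes a concern when the same plants are measured repeatedly, because saturating-pulse measurements more often than hourly are reported, on preliminary evidence, to inhibit chilled Arabidopsis substantially. Such designs call for an hourly starting schedule and a simultaneous group spared the daytime measurements.

Here, thirty minutes separates readings on different plants. Each individual receives its first and only pulse just before harvest, so no value can carry the effects of earlier measurements, whatever causes the reported inhibition. Neither a longer interval nor an extra spared group is needed.

**Procedure.**

1. Randomly assign plants to treatment, shelf position and harvest time before cooling begins.
2. At the assigned time, select a leaf of a standard developmental stage. Record F′ and Fm′ at the treatment's light and temperature, taking care not to shade it.
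3. Freeze the plant immediately, retaining its identifier so that fluorescence and sugar values can be paired.
4. Calculate ΦPSII = (Fm′ − F′)/Fm′ for each plant.
5. Model ΦPSII against treatment, elapsed time and their interaction, allowing for time of day. Each plant contributes one observation, so no repeated-measures term is required.
6. Fit the corresponding model to sugar content. Plot both cold-minus-warm differences with confidence intervals, and compare when they depart from zero.

**Interpretation.** Cold and warm plants will be compared at matching times within the same run, so that daily rhythms and shifts between runs are not mistaken for treatment effects. Similar timing of the sugar and efficiency changes will be described as an association.

We will keep the thirty-minute schedule and report any lower ΦPSII in the chilled plants as a response to the chilling treatment.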